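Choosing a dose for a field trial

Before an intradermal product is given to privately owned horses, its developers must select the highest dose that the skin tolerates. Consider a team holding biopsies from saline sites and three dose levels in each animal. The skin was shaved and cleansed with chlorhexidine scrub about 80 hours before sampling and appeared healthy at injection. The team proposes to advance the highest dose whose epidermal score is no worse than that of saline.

This rule works only if the saline sites are sound enough for added injury to show. Shaving and scrubbing can leave horse skin with microscopic ulcers for days, whatever its outward appearance. Against that background, a damaging dose may score the same as saline and be approved. Rejecting every dose with an ulcer is also mistaken, since it may discard a harmless product. Proceed as follows.

1. Confirm that all sites were prepared alike, including local anaesthesia. Otherwise, handling and dose are confounded.

2. Score coded sections separately for epidermis, papillary dermis and reticular dermis.

3. Establish the background from saline sites, prepared but uninjected skin and untouched skin, collecting the latter two in a pilot if necessary. Preparation injury appears as focal ulceration with mixed perivascular dermatitis. Lymphocytes predominate, macrophages gather around vessels and under ulcers, and neutrophils vary.

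4. Quantify the dermal response, which routine grades may miss. Stain for calprotectin, count positive cells in five random fields per dermal layer, and take the mean. Leave out epidermis and hair sheaths, which also stain. Subtract each horse's saline mean from its mean at each dose, paying particular attention to the reticular dermis. Consult vehicle-only animals, because systemic responses can raise saline counts.

5. Decide what the epidermal scores support. Ulceration above background counts against a dose. A match with intact controls supports tolerance. A match with ulcerated controls leaves the question open, and no dose can be declared safe for the epidermis on that basis.

6. If the question remains open, repeat the candidate doses before the field trial, clipping gently and shaving only immediately before biopsy. Verify this untested remedy with pilot samples. Simply waiting another day is unreliable, because the evidence is sparse and gives no healing time.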